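Green cells can appear in a DNA repair assay even though nobody has added the enzyme that cuts the reporter and starts the test. A drug alone can produce them, possibly by causing breaks of its own, and the extra fluorescence masks its inhibition of repair.

In spinal injury research, mice without alpha-synuclein can score badly for walking despite better nerve fibre survival, probably because dopamine signalling is too weak to drive stepping. In both settings, the intervention changes how the outcome gets translated into a score.

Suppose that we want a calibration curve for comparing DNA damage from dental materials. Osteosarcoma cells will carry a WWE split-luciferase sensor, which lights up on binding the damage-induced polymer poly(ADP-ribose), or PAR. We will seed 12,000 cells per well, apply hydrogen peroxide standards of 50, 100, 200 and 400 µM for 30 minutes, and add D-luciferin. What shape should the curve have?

The standards will act on the translator, luciferase, as well as on DNA. Light is our equivalent of green cells or footsteps, and may part company with PAR just as those do with repair or surviving fibres.

The analogies cannot give the direction, but this sensor's behaviour is known. Its signal rises from about 12.5 to 50 µM and is suppressed thereafter, perhaps by oxidative interference. Expect the lowest standard to be the brightest, so that severe damage would pass for mild damage or sensor failure.

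Rebuild the curve with twofold steps from about 3 to 50 µM. Expose a matched nonbinding WWE mutant, R163A, to all standards and samples, and normalise each line to vehicle. Accept increases that leave the mutant flat, and dilute and retest any sample that darkens both lines.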